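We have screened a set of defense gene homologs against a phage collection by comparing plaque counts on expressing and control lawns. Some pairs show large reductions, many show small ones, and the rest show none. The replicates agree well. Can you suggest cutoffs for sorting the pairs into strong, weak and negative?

Before setting cutoffs, measure phage replication in liquid across the panel. Defenses that lower progeny yield can leave plaque counts intact, however well replicates agree.

Infect growth-matched defense and control cultures equally, at 0.001 to 0.01 phage per cell. Harvest when control phage has increased at least a hundredfold and is still rising, then titer supernatants on a defense-free host. Calculate log10(control titer / defense titer) from biological triplicates, comparing within each phage. Evidence favoring liquid is narrow, so show both assays, and write "no defense detected" only when both are negative.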